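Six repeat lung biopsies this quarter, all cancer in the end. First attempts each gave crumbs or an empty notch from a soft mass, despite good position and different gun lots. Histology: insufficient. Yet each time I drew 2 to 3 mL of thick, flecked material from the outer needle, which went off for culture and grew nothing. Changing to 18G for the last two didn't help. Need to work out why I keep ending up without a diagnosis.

My best bet is that the diagnosis was in the aspirate, and you sent it all for culture. Soft, necrotic or mucinous tumour falls out of a cutting notch but aspirates readily, which would explain why changing gauge and lot did nothing.

Next time, do the following:

1. Aspirate through the outer needle after coring, as you do now, but send most of it for cytology and a cell block, keeping about 0.5 mL sterile for culture. Make two smears and put the rest in 10% formalin so that immunostains and molecular tests are possible. Agree minimum volumes with both labs beforehand.
2. Put the crumbs in formalin and rinse the notch into the cytology pot, flagging the fragments so they survive processing. Keep attempting cores, since a cell block alone misses more cancers than the two together, and count malignancy in either as positive.
3. Take cores from the enhancing or PET-avid rim, because the other likely problem is that your well-centred needle is sitting in dead tumour.

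A rapid stain in the room, if available, is the quickest way to separate the two. Viable malignant cells mean you were losing the diagnosis in handling, while debris alone means you should move outwards. If the rim still won't core, take 22G aspirates there, then fall back on a solid node or metastasis.

Today, ask microbiology whether any Gram slides or fluid survive for a cytopathologist to review, and compare your first and repeat needle positions.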